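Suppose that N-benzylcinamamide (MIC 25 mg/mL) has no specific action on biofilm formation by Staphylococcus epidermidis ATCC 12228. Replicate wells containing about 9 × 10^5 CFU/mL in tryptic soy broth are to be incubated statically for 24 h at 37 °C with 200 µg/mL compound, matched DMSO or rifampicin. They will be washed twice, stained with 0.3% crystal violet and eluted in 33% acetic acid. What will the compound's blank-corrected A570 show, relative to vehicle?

Let's start with what crystal violet measures, which is the material left attached after washing. With no specific action on biofilm, we could still get less stain if the compound simply left us with fewer bacteria. So we compare the doses: 200 µg/mL is 0.2 mg/mL, or 1/125 of the stated MIC. Growth inhibition is a real concern at a half or a quarter of the MIC, but here we would need a remarkably shallow dose response. We also have 24 h in rich broth from nearly a million cells per mL, so a slight slowing would largely disappear as the cultures reached stationary phase. Matched DMSO covers the solvent, and reading turbidity before washing would confirm comparable growth.

Next we consider solubility. This is a fairly hydrophobic amide, so the MIC is probably a nominal concentration, and some material could precipitate even at our dose. Could that add stain? It would have to survive two washes and retain appreciable dye, and a neutral amide has little attraction for a cationic dye compared with bacterial surfaces. A large effect seems unlikely, and a cell-free compound well would reveal it.

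Then we look at the strain. ATCC 12228 lacks the ica operon and forms little biofilm, so we should expect a modest signal from attached cells. That affects both groups equally and gives us no reason to expect a shift, although small absolute differences can look large as percentages when the vehicle reading is close to the blank.

We therefore expect the compound's blank-corrected A570 to be about the same as vehicle, roughly 100% within well-to-well scatter, with both readings probably low. Rifampicin at an inhibitory concentration should read near the blank because it prevents growth.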